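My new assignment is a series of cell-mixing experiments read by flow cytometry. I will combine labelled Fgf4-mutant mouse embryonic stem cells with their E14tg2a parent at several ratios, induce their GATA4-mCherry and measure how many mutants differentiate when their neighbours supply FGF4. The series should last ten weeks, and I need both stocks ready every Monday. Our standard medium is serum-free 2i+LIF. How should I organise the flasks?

Most people would start with one bottle and one splitting schedule, since 2i already blocks MEK downstream of FGF4. Yet bench experience says these mutants expand much more slowly over long periods without serum in 2i+LIF, and the reason isn't known. I could run out of cells for the mutant-rich mixtures.

Supplementing with 10% fetal bovine serum is serviceable, though not proven preferable to other approaches. Its effects might carry into the mixtures, so both partners need the same history. I'll supplement both from the outset and remove serum at least a day before mixing.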